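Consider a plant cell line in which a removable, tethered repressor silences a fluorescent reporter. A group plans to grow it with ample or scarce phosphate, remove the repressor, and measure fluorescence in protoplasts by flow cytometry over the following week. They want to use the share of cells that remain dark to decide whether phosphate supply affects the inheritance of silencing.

A cell that stays dark was first silenced and then kept that state. Roughly, then, final dark fraction = starting dark fraction × retention. Dividing by the starting fraction gives retention, but retention itself depends on the initial chromatin. Comparing inheritance therefore requires comparable starts.

That requirement fails in fission yeast, where git3Δ and low glucose weaken TetR-Clr4-SET/tetO-gfp+ silencing before release, despite increasing silencing at a native boundary. The defect is known only at that reporter, so the plant line needs its own check.

Before removing the repressor, run both cultures with identical cytometer settings and size gate, and overlay their fluorescence distributions. Repeat with fresh cultures. If scarce phosphate reproducibly shifts cells brighter, report the starting defect and leave inheritance unresolved in this assay.

Does this guarantee a sound memory measurement? It doesn't. A reproducible shift is firm grounds for rejecting equal starts, but even with matching starts, slower division can mimic memory by diluting histone marks less. Collect the starting distributions first, and withhold any inheritance claim if they differ.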